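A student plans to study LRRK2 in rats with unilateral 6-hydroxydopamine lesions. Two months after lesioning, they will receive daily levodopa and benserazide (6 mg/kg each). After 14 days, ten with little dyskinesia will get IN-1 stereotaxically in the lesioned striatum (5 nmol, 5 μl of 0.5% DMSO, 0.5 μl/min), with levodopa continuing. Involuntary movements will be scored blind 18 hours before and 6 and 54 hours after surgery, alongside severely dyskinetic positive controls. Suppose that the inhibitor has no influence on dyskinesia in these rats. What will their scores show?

Let's size the injection first. Five microlitres of 0.5% DMSO contains just 25 nL of solvent. Spread through a striatum of roughly 30–40 μl, that is below 0.1% and clearing, which is unlikely to provoke movements hours later. The fluid volume is substantial, but goes in over ten minutes. To mimic a drug effect, the needle injury would have to make resistant rats clearly dyskinetic, whereas swelling and residual anaesthesia are more likely to dampen movement briefly.

Next we compare timescales. Levodopa sensitization at this dose develops mostly over the first week or two, so three further doses after fourteen should add little. Selecting low scorers allows some upward regression, but rats that stayed low throughout induction usually differ stably, for example in lesion extent. The sessions fall 24 and 72 hours after baseline, so we can score each at the same interval after the daily dose.

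We therefore expect the ten rats to remain near their low baseline at both 6 and 54 hours, well below the severely dyskinetic controls, with minor scatter and perhaps a dip at 6 hours. Vehicle-injected low scorers would strengthen the attribution of any rise, but the procedure alone is unlikely to produce a marked one.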